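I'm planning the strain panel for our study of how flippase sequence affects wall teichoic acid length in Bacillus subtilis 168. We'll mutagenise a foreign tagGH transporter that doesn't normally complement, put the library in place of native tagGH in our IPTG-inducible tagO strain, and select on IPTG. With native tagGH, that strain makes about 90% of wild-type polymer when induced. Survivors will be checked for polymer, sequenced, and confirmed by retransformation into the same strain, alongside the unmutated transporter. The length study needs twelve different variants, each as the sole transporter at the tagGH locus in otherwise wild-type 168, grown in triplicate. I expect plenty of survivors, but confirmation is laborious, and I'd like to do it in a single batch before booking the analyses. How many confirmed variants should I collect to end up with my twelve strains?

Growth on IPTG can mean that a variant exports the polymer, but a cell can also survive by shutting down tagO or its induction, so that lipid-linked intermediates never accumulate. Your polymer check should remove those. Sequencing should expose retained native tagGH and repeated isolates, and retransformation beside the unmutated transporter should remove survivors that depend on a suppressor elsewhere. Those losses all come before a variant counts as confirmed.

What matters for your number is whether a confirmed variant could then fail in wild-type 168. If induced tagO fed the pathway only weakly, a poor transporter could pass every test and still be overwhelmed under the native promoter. Nothing in your confirmation tests that possibility, since every step uses inducible tagO. The only reassurance is the 90% yield, and what does that actually measure? It shows how much polymer reaches the wall when export is efficient. That amount could level off while TagO activity is still well below normal. With a sluggish transporter, the additional chains started under native control could instead pile up and trap the lipid carrier needed for peptidoglycan.

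Newly gained activities are usually weak, so this risk could apply to most of your variants at once. A few spares would not protect you against it, and you want to avoid a second batch.

I would confirm forty to fifty distinct variants and treat their transfer rate as unknown. Introduce every one into the native tagO background while an inducible copy of native tagGH keeps the cells alive, so that construction does not select suppressors. Then switch that copy off, delete it from the strains that grow, and book the length analyses when you have twelve.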